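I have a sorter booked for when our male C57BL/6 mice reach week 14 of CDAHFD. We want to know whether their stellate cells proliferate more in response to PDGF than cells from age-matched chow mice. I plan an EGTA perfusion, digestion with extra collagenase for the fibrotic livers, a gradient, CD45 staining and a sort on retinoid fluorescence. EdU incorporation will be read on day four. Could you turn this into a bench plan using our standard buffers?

Your buffers need antibiotics. Without them, CDAHFD stellate preparations are consistently contaminated with bacteria, even with handling that keeps chow cells clean, and you could lose the cohort before day four. The evidence comes from one facility, supplier and diet formulation, but your strain, sex and feeding period match it.

1. Sterilize the perfusion tubing and pass the enzyme solution through a sterilizing filter.
2. Perfuse first with EGTA containing no antibiotics.
3. From then on, put **penicillin at 200 U/mL, streptomycin at 200 µg/mL and gentamicin at 70 µg/mL** in the digestion, wash, gradient, staining and sorting buffers. It is unclear whether each buffer needs them, so cover them all.
4. Treat the chow cells identically, since an effect of the drugs on proliferation has not been ruled out.
5. Look for bacteria after sorting and on each day of culture. Expect less contamination, though some may get through.

Why this happens is unsettled. CDAHFD livers hold more bacterial DNA than chow livers, so gut bacteria may reach the organ beforehand. Alternatively, that DNA may come from dead organisms, with live ones entering during a procedure that uses more enzyme. Liver 16S qPCR cannot separate these possibilities, and the plan is the same under either.

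The source matters more if you want to omit the drugs. That requires an antibiotic-free pilot with several mice per diet. Aseptically tie off and remove a small lobe before perfusion. Plate its homogenate, enzyme buffer from the tubing outlet and a saline handling blank on blood agar, and watch the final cells microscopically for a week without antibiotics. Repeat if the blank grows, and resterilize and repeat if the buffer grows. Liver growth well above chow, or contaminated cells alone, means using antibiotics. Only completely clean plates and cultures justify omitting them, with identical precautions and continued monitoring.

Without that result, supplement the buffers for every mouse.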